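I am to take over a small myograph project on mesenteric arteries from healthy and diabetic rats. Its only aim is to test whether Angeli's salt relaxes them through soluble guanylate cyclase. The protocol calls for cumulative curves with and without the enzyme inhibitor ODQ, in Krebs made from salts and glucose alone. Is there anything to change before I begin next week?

Angeli's salt in a buffer with no EDTA makes me pause. That combination causes trouble when L-cysteine is used to scavenge nitroxyl (HNO). In healthy rat mesenteric arteries, cysteine fails to inhibit the relaxation in chelator-free Krebs, though it still works in diabetic ones. For a cysteine experiment I would add EDTA for both groups.

But this protocol uses ODQ, and asks only about the enzyme. ODQ inhibits the Angeli's salt response in EDTA-free Krebs in both healthy and diabetic rat mesenteric arteries. The buffer is adequate, and I can work in the usual order.

1. I'll mount and equilibrate the rings, set their resting tension and confirm that they contract properly.
2. I'll pair rings from each animal, giving one ODQ at the protocol's concentration and incubation time, and the other the same amount of vehicle.
3. I'll bring both to a similar, stable level of constriction, since unequal starting tone can itself change a relaxation curve.
4. I'll keep the Angeli's salt stock cold and alkaline until use, because it breaks down quickly at bath pH, and then add it cumulatively across the full range.
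5. I'll express each response as a percentage of the induced tone and compare potency and maximal relaxation within each group, with the animal as the unit of analysis. If ODQ flattens a curve too much for a sensible fit, I'll report the response at the highest concentration.

If ODQ moves the curve to the right or reduces its maximum, I'll conclude that soluble guanylate cyclase contributes to the relaxation in that group. This won't distinguish HNO from nitric oxide, as either can act through that enzyme, but the project isn't asking me to.

I'll make up the Krebs as written and start on schedule.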